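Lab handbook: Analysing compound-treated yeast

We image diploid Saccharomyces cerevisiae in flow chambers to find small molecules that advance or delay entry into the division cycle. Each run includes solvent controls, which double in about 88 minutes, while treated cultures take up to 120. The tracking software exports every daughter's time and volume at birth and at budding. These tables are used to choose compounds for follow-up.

Rank compounds by the minutes they add to or remove from G1 among daughters born equally large.

1. Use birth-to-bud time as the readout. At a given birth size it barely responds to growth rate, whereas added volume does. A compound that only slows growth would pass for a G1/S accelerator on volume, and a true delay could vanish.
2. Keep daughters born 100 minutes or more before the last frame, so long waits are retained. Collect 100 per treatment, or 300 for confirmation.
3. Cut the overlap of the treated and control central 80% birth-size ranges into ten equal-width bins, because small newborns wait longer anyway.
4. Average the ten treated-minus-control differences in median time. Positive values mean delay.
5. Combine per-bin rank-sum tests by Fisher's method, starting at P < 0.001. Score solvent replicates against each other to set a minimum effect, since false hits still occur.
6. Verify that untreated cells on different carbon sources give coinciding time-versus-birth-size curves. The rule is established only for doubling times of 86–124 minutes, and we are assuming that chemical slowing resembles nutritional slowing.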